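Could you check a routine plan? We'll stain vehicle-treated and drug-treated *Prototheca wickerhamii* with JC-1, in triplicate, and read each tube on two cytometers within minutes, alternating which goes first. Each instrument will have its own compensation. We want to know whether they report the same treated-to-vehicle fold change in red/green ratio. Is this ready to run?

Yes, although it resembles a risky experiment, in which a dye is used outside the cells where its meaning was established. That causes trouble when a signal is translated into a biological claim. In this alga the depolarizer CCCP can, for unknown reasons, increase the ratio, so calling an increase hyperpolarization could be wrong.

Your question involves no such translation. Both instruments see the same stained suspension, and should agree about its fluorescence whatever produced it. The odd response may well occur, but it would reach both machines alike.

Go ahead as planned. Calculate background-corrected ratios, divide treated by vehicle on each cytometer, and compare the paired fold changes.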